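A microbiologist would naturally assume that a nearly full-length draft genome holds nearly all its transfer RNA genes. Yet an assembly from short unpaired reads can lack about half. These genes cluster in repeats longer than a read, which drop out whole, and deeper sequencing does not restore them. The general point is that a good-looking result can omit particular sequences systematically.

**Worked case**

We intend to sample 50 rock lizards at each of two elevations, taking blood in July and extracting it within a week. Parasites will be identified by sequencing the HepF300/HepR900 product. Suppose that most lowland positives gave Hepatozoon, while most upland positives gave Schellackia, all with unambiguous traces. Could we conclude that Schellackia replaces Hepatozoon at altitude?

The claim of replacement depends on what a single recovery process fails to return. When such a process consistently disfavours some sequences, the quality of what survives says nothing about what was lost. Here the tidy trace corresponds to the nearly complete assembly, and an unamplified parasite to the missing genes. Hepatozoon could be equally common at both heights and merely seem to retreat.

The mechanisms differ, however. Assembly losses are predictable enough to allow for, whereas this loss depends on what else infects each lizard, so animals must be resolved individually.

HepF300/HepR900 preferentially amplify eimeriorinids in mixed infections, even though Hepatozoon was their design target. The upland reads would establish Schellackia and leave Hepatozoon unknown. Retest those animals at both sites by hemogregarine-specific PCR or melt-curve qPCR. Meanwhile, with P positive and U unresolved among N lizards, report each site's detected Hepatozoon prevalence as lying between P/N and (P+U)/N.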